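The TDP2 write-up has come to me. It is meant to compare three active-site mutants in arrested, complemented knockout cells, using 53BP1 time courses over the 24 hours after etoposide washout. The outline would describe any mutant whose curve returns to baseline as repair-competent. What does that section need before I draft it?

Each curve records a marker leaving damage sites, from which I would only be inferring rejoining. For TDP1 after camptothecin, quiescent H263A cells look far healthier than H493R by foci, and worse by neutral comet at twice the exposure. That doesn't establish the same for TDP2 and etoposide, though it gives me reason to look.

I'll request paired foci and neutral comets for every mutant and both wild-type and vector controls, identically dosed, covering untreated, washout and 24 hours. Any mutant with cleared foci but lasting tails gets written up as defective and ranked by comet.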